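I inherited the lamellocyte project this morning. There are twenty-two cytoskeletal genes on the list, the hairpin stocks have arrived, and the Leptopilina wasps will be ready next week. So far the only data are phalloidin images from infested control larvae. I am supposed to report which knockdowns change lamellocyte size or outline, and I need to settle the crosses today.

My instinct is atilla-Gal4, but it comes on during differentiation, and with cells forming in two days, leftover protein could hide hits. I'll order Tep4-Gal4, Bloomington 76750. I think of it as a prohemocyte line, yet it drives more strongly in lamellocytes than atilla-Gal4 does. Its head start should help too, though that is unproven.

I'll add UAS-Lifeact-GFP and cross to two hairpins per gene at 25°C. Luciferase RNAi sets my baseline, and frl RNAi should give stellate cells. WAVE would tell me nothing, since depleted lamellocytes look normal.

I'll bleed infested third instars, skip prepupae, and allow an hour on coverslips coated with 0.5 mg/ml concanavalin A before fixing for phalloidin and anti-Atilla. I need area, circularity (4π × area / perimeter²) and separate dorsal ruffle counts.

Before believing a negative, I want antibody staining, where available, to show protein lost from lamellocytes but kept in nearby plasmatocytes, with Atilla and GFP unchanged. Any cross yielding few lamellocytes gets repeated with a later driver.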